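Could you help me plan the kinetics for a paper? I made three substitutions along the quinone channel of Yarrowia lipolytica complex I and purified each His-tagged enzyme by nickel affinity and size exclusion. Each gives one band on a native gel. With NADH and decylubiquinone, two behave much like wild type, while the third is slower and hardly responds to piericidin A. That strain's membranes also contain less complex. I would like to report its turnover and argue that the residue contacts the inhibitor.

Repeat the measurements with deamino-NADH (dNADH) before claiming either turnover or resistance. Yarrowia's alternative dehydrogenase, NDH2, can accompany complex I through both your columns without being obvious on a native gel. It oxidizes NADH regardless of piericidin, so it could supply your third variant's entire rate. It makes almost no use of dNADH.

First, check each batch by SDS-PAGE for an additional band around 60 kDa, and confirm any candidate by mass spectrometry. Carryover differs between batches, so a correction taken from wild type will not transfer.

Next, warm 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS to 32 °C. Add 0.5 µg/mL enzyme and 200 µM decylubiquinone. Give each preparation four conditions: 200 µM dNADH or NADH, each with and without 1 µM piericidin. Add the donor last and fit the linear fall in A340 minus A380. Specific activity in µmol/min/mg is |ΔA/min| divided by the product of 4.81 mM⁻¹ cm⁻¹, path length in cm and enzyme concentration in mg/mL.

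If the resistant rate vanishes with dNADH, attribute it to NDH2. If what remains is unaffected by piericidin and equals inhibited wild type, call it background. This can be around 0.5 µmol/min/mg, but determine your own value. Only an inhibited dNADH rate well above it justifies pursuing resistance with a titration. Avoid subtracting the insensitive rate, which would erase any true resistance.

For the membranes, measure content separately with 100 µM dNADH, 500 µM APAD⁺, piericidin and alamethicin, reading A400 minus A450 (3.16 mM⁻¹ cm⁻¹). Do not scale a background-level quinone rate by that content, or you will create apparent turnover.

Finally, if the variant proves inactive, seek spectroscopic or structural evidence before calling the residue catalytic. An assembled complex can still have a defective N2 cluster.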